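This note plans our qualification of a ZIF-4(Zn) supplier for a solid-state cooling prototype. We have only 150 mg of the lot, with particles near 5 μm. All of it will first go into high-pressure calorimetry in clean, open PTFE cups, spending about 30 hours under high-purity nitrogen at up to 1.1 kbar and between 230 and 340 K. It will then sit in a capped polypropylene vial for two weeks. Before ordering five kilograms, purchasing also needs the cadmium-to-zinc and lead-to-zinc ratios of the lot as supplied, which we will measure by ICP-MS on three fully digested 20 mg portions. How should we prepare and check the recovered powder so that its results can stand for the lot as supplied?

What has to survive the calorimetry? Only the amounts of cadmium and lead relative to zinc. ZIF-4 may change phase or lose crystallinity under pressure, but complete digestion erases that structural history.

Could any of the metals leave? I see no route. Their ions are involatile in this solid between 230 and 340 K, and there is no liquid pressure medium to leach them. Powder spilled from an open cup would take all three metals with it.

Could metal get in? Open cups make me consider the vessel's seals and fittings, but the powder touches only clean PTFE, high-purity nitrogen and polypropylene. None is a plausible source of appreciable cadmium or lead, and nitrogen will not dissolve them from the hardware at these temperatures.

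What about retained gas, lost solvent or moisture picked up over two weeks? Those could shift a result expressed per gram, but I am measuring each ratio within one digest, so the sample mass cancels. Even partial hydrolysis would leave the metals in the vial.

Is 20 mg enough to be representative? At about 5 μm, each portion contains a vast number of particles. The three portions use 3 × 20 = 60 mg of the 150 mg, and their agreement will indicate how uniform the powder is.

Would washing or reactivating it help? Washing could remove the very impurities purchasing wants measured, and restoring the framework would do nothing for the ratios.

I would therefore mix the recovered powder, fully digest the three portions as they are, and run your normal ICP-MS procedure. I am highly confident that the ratios will stand for the material as supplied, with no special preparation or additional check.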